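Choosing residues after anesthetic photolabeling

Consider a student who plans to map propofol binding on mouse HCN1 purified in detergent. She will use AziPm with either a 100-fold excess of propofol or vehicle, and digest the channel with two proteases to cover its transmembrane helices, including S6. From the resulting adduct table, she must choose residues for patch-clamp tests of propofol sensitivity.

Helix S6 deserves particular attention. In detergent-solubilized HCN1, its AziPm labeling persists in excess propofol, even though independent structures and mutations support a probable propofol pocket alongside. Accepting only adducts that propofol suppresses would eliminate this lead. The adduct itself does not prove propofol binding, since the probe may simply stick there. The student should use suppression to set priorities, retaining other reproducible adducts as unresolved. She should test protected sites first, then mutate around those unresolved adducts, S6 included, that have separate structural or functional support.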